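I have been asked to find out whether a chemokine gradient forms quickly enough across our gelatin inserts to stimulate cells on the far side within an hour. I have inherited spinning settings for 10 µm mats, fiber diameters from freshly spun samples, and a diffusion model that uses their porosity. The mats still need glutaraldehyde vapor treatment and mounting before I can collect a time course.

First I need to remake the mats on a thick bed of polyvinylpyrrolidone (PVP) fibers, roughly 175 µm. The model assumes the pores survive crosslinking, yet that chamber is damp enough to weld bare gelatin together. I could end up timing diffusion through a film. Diluting the glutaraldehyde is tempting, but weakly crosslinked fibers would dissolve.

I'll leave the layers together for 90 minutes over 25% solution, sealed, at room temperature in the hood. Won't softened PVP run into the gelatin? Apparently it soaks up water and collapses underneath while the gelatin stays fibrous, so a smooth underside shouldn't alarm me.

That film also gives me something to hold. I'll clamp it dry, gelatin on the cell side, and only then dissolve it. Four hours in 2 M glycine, two buffered saline washes and equilibration in medium come next.

Support for this approach is slim, so I'll image both faces, size about 100 fibers before and after treatment, and process plain gelatin too. Then I can update the model from finished membranes and measure chemokine passage.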